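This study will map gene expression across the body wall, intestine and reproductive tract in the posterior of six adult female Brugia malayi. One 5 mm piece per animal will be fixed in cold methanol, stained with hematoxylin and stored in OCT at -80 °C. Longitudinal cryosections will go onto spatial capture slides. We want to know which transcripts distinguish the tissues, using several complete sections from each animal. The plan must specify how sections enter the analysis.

Preparation. All pieces will be re-embedded onto flattened OCT on the cryostat chuck. In these worms, this makes multiple intact longitudinal sections easier to obtain than aligning the original block, an advantage drawn from bench experience and not from recorded yields. The likely reason is that a worm frozen at a small tilt leaves the blade's plane partway along its length.

Transfer. Our first, as yet untested, procedure will be to shave an OCT bed flat, hold the head angle and chuck rotation constant, trim the piece of old OCT, and freeze it on the bed under fresh compound.

RNA quality. Re-embedding leaves the RNA integrity number about the same in these fixed worms. Spatial expression profiles are similar too, although that comparison involves very few animals. No animals will be reserved for a comparison of mounting methods.

Analysis. Sections will be grouped by animal, with the animal as the biological replicate. We will budget for fewer than 20 sections per piece, cut all six re-embedded pieces at 8 µm, and place the intact sections on the capture areas without overlapping their OCT.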